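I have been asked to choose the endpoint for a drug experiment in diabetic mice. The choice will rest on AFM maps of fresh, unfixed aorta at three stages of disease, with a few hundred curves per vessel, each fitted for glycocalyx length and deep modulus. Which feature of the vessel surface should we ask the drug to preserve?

Mean length is tempting, but it could fall without any covered site getting thinner. Mouse aorta can be a patchwork, and its depleted sites return short lengths with deep moduli about fivefold higher. Those lengths likely reflect the cell stiffening under the probe, which the fit mistakes for a coat. The more such sites I include, the lower my average, so I could end up targeting thickness when the disease is changing coverage.

I'll start by plotting log deep modulus against log length. Given two clouds, I'll treat a paired piece with hyaluronidase at 5 U/ml for 2 h. Curves should move to the short, stiff cloud while both centers hold roughly still. Failing that, I need a glycocalyx stain before calling anything depleted.

Once the clouds pass, I'll try sorting curves with a two-component Gaussian mixture on the two logs. Each mouse then gets a covered fraction and a length from covered sites alone. I'll recommend whichever tracks disease stage, keeping them as separate endpoints if both do.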